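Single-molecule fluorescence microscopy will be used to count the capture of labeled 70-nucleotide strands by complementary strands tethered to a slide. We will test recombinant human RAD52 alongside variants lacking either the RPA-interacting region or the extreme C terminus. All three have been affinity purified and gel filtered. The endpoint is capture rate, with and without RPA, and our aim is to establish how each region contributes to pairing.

Ring form will be established before imaging, because counting individual DNA molecules does not reveal which protein assembly paired them. RAD52 can form open and closed rings that look alike by SDS-PAGE, intact mass and circular dichroism. Closure costs roughly an order of magnitude in ssDNA affinity and removes stimulation by RPA. Either deletion could lower capture simply by promoting it.

Each stock will undergo high-resolution cation exchange across 0.2–0.6 M NaCl at pH 7.0, with peaks assigned by electron microscopy class averaging. Evidence for two forms is mixed across laboratories, so we will verify their presence. Only where both appear will we fit two Gaussians and report the open fraction, A₁σ₁/(A₁σ₁ + A₂σ₂), where A is height, σ is width and peak 1 is the earlier, open species.

The primary analysis will compare separated open pools in magnesium-containing buffer, or closed pools if necessary. Ring concentrations will be matched but treated as nominal, since rings dissociate on dilution.

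A deficit removed by separation will suggest control of opening. A surviving deficit will suggest another role, to be examined by direct binding.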